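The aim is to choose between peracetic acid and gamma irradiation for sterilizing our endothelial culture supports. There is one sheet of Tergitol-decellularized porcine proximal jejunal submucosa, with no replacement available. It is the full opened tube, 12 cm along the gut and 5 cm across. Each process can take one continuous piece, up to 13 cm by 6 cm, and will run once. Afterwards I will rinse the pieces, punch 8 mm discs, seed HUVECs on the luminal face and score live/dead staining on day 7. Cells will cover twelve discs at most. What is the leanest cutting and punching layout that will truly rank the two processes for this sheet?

Tissue is plentiful here. Twelve 8 mm discs occupy about 6 square centimetres of a 60 square centimetre sheet. The scarce resources are the cells and the single run of each process, so the important choice is the one cut that assigns tissue to treatments.

Cutting across the gut into two 6 by 5 cm pieces would confound treatment with position along it. Cutting lengthwise into two 12 by 2.5 cm strips matches that position, but risks confounding treatment with position around the circumference. These gradients deserve different weights. Twelve centimetres is about one percent of a pig's small intestine, so systematic axial change should be slight. The 5 cm width spans the entire circumference, from the mesenteric border, where vessels enter and leave holes and a different matrix texture, to the antimesenteric side. Lengthwise halves would be mirror images only if the tube was opened exactly along one of those borders, which is not stated.

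The crosswise cut gives both processes the whole circumference, wherever it was opened. It also allows matched discs to sit only about 15 mm apart across the cut, making the axial objection very small. Six discs in one row would consume 48 of the 50 mm, leaving no credible margins. Five fit at 9 mm spacing with 3 mm side margins, but four tolerate shrinkage better and still sample each quarter. An interlocking cut adds handling damage for little gain. Single runs cannot establish general process superiority, but the question concerns only this sheet.

Cut once across the middle, making two 6 by 5 cm pieces, and assign processes by coin toss. Notch both to preserve orientation and identify the luminal face. Punch four discs per piece, evenly across the width, centred about 8 mm from the cut, and compare the four facing pairs. I am fairly confident this will rank any substantial difference correctly.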